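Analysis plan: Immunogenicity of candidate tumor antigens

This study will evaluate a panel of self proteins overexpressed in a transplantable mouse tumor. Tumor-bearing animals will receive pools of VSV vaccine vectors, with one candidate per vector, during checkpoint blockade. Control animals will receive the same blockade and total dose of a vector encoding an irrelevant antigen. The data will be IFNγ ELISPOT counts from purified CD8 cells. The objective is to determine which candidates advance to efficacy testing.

The primary endpoint will be measured 30 days after final dosing as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Candidates exceeding concurrently harvested controls will advance. Pooled negatives will undergo individual full-dose testing on that schedule.

A day 10 cohort will describe kinetics only. Exclusion at that conventional antiviral time point could discard immunogenic candidates, because self-antigen responses may still be developing and pooling can further postpone detection. As the best interval is not established, borderline counts that have risen between harvests will trigger later sampling.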